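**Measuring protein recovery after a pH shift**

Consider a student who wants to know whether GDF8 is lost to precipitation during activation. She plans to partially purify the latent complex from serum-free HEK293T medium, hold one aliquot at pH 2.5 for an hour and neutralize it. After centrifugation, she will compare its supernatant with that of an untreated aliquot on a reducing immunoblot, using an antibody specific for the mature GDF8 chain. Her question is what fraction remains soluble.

Acid treatment complicates the reading of such preparations when they are applied to HEK293 SMAD3 reporter cells, which respond even to acid-treated material from empty-vector cultures. That extra response can be mistaken for GDF8 activity.

Here, however, the measurement is a specific band on a blot. No living cells respond to the sample, so stray signaling cannot contribute. Ordinary densitometry answers the question. Load equal proportions of the starting aliquots, allowing for the added acid and base, and expose within the linear range. Divide the treated band's intensity by the untreated band's, and report that ratio as soluble recovery.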